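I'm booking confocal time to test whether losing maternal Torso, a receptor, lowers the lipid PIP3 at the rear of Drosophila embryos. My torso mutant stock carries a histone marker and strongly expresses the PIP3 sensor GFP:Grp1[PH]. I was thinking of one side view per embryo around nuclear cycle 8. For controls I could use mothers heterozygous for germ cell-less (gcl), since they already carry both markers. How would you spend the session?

I would film the later posterior buds and replace your controls. In early Drosophila embryos, this sensor at high expression still collects at both poles without Torso. Buds do show a lower membrane-to-cytoplasm ratio in torso mutants at cycle 10 metaphase, though they look wild type just 150 seconds before. Also, gcl heterozygotes read high, which would exaggerate your difference.

Stand embryos on their posterior ends. Using a 60× oil objective, acquire 20 µm from the coverslip at 1 µm spacing every 30 seconds. Align on cycle 10 metaphase, retaining the previous 300 seconds.

Outline buds and nuclei in three dimensions. Erode each bud and remove its nucleus to define cytoplasm. Subtract the eroded bud from the dilated bud to define membrane, retaining pixels above 105% of mean perinuclear cytoplasm. From raw images, calculate mean membrane over mean cytoplasm, average per embryo, and plot against time.

This won't explain the earlier polar glow, but it detects Torso loss. Cross both markers into true wild type, then book the microscope.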